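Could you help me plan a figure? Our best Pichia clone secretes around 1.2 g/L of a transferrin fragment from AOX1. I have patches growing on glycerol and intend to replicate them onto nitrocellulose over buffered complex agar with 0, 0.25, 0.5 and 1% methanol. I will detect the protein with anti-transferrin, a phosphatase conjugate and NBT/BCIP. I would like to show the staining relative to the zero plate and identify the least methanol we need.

A quick reading could wrongly conclude that methanol does nothing or that your antibody is nonspecific, because a clone this productive may stain fully on all four plates. Slight derepression after glycerol probably supplies enough accumulated protein to saturate the color. Extra low doses would not fix that. The evidence is slim, so check by incubating your zero plate away from all methanol vapor.

First, make an empty-vector strain your negative control on every membrane. If it also stains, look for endogenous phosphatase or nonspecific binding.

Second, if you want a visible gradient, include a weakly secreting clone and add plates at 0.01, 0.05, 0.1 and 0.2%. Expect its transition at around 0.05–0.2%. Wash off the cells and develop every membrane equally, watching the first 30 seconds closely.

Third, measure your best clone's dose response on Westerns of serially diluted supernatants from cultures matched for density. Use those for the figure, since dark patches cannot tell you how much methanol a flask needs. Shorter membrane incubation might recover plate contrast, but pilot it first.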